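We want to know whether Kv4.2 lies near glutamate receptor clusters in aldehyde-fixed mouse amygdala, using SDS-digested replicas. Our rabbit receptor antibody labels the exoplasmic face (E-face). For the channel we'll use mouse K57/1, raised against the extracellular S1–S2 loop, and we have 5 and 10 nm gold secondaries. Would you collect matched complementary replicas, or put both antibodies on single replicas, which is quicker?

Best answer: One of your labels has a known face, while the other's is being assumed from its immunogen. Two markers can only be seen together on a split membrane if they end up on the same half. If the assumption is wrong, close neighbors will look as though they never meet.

On single replicas, you would find receptor clusters on E-faces with almost no channel label around them. You might then report that Kv4.2 avoids the whole neighborhood, when its label belongs to the half you didn't keep.

Collect the matched pairs. In fixed rodent amygdala, K57/1 labels the protoplasmic face (P-face), where you would normally expect a cytoplasmic epitope. No explanation has been demonstrated, and there's no evidence that extracellular antibodies generally do this. The face simply has to be established for each antibody and preparation.

First examine both faces with K57/1 alone. Compare it with an antibody against the Kv4.2 C-terminus, which should give the same pattern, and with knockout replicas processed identically, which should lose it. If those controls hold, don't dismiss the P-face gold as background. Then retain both halves of each fracture, find the same dendrite in each, and map receptor on its E-face and Kv4.2 on its P-face. Mirror and align the images before measuring distances.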